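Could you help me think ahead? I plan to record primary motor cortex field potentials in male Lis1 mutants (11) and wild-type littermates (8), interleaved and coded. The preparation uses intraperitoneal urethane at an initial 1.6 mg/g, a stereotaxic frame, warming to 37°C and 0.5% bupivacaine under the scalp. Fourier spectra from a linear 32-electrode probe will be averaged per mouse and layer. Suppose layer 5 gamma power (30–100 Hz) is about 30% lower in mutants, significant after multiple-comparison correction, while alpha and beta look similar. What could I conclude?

The signal begins as synaptic currents, which sum according to their size, timing and geometry. Under urethane, gamma arises mainly during active cortical periods, and averaging discards the distinction between weaker activity and less time spent active. Different anaesthetic sensitivity could therefore matter. However, active time would have to fall by roughly 30% or more, which should also reduce beta and alter slow activity. Preserved alpha and beta make this a less likely explanation, and comparing active periods in the same recordings can check it.

The currents then spread through tissue, where some cancel and distant sources contribute. Lis1 affects neuronal migration, so a given depth might sample different cells in mutants. Yet neocortical layering is broadly preserved in typical heterozygotes, and displacement sufficient to remove 30% of power would probably affect neighbouring bands too. Probe-track histology can confirm the layer.

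Finally, the electrode and Fourier transform pool true rhythms with broadband activity, spike leakage and mains interference, while averaging leaves their timing behind. Mains noise is narrow and unlikely to follow genotype in interleaved recordings. Broadband activity could contribute substantially, but its loss would still be a real reduction in gamma-band power. The spectral shape will show whether a distinct peak has weakened.

The supported conclusion is that male Lis1 mutants have about 30% less layer 5 gamma-band power in motor cortex under urethane, equivalent to about 16% lower amplitude, without a detected alpha or beta change. This is consistent with altered fast local circuit activity, although it does not identify the responsible cells or establish the same deficit in waking animals.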